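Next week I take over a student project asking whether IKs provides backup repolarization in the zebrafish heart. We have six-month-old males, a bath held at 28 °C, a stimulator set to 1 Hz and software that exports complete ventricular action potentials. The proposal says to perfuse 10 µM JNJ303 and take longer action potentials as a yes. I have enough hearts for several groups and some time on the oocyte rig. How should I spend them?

I shouldn't spend them on a test that says yes without identifying the current. Zebrafish ventricles do respond to 10 µM JNJ303, but their expressed Kv7.1/KCNE1 channels barely do, being at least a thousandfold less sensitive than ours. The drug probably has another target. Native channels with little KCNE1 might be more sensitive, though I think that less likely.

So my main drug will be chromanol 293B, which blocks the fish channel. Its effect alone is small and can go undetected, so I'll test it with IKr suppressed.

First, I'll measure durations at 25% and 80% repolarization, APD25 and APD80, in every heart. Subtracting the former from the latter gives my phase 3 estimate.

Next comes 10 µM E4031 for 30 minutes, followed by a second baseline. With E4031 still flowing, I'll add 100 µM chromanol and record at 10, 20 and 30 minutes. Separate hearts will get E4031 only or chromanol only. Spare hearts can go through the same scheme with JNJ303.

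Then I'll divide each APD80 increase by its value just before the test blocker, multiply by 100, and compare with and without E4031 at equal times. I expect chromanol's effect to roughly double and JNJ303's to persist without growing. That difference hasn't been established statistically, so I can only count it as support.

I'll also see where the extra time falls. Chromanol lengthens phase 3 and JNJ303 delays early repolarization. Timing won't tell me which explanation of JNJ303 is right.

Finally, I'll inject oocytes with 50 ng of zebrafish cRNA, either KCNQ1 alone or KCNQ1 and KCNE1 at 3:1 by weight. Under voltage clamp I'll test 0.01 to 100 µM, looking for block at the concentration the hearts received.

Negative results won't prove IKs absent. If growth, late delay and channel block agree, I'll credit IKs. If they don't, I'll report any prolongation and leave its current unnamed.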